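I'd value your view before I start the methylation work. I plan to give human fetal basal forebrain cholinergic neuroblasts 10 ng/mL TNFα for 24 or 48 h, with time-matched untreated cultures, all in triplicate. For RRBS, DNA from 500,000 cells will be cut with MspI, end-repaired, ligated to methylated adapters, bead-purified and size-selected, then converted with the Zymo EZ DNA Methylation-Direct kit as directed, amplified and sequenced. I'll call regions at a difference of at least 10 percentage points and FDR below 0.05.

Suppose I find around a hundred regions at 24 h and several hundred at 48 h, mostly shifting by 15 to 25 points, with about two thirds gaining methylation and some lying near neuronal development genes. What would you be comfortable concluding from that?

Any unmethylated cytosine that escapes bisulfite conversion reads as methylated, so uneven conversion could mimic a gain. However, this kit normally converts about 99% or more. Producing a 15 to 25 point gain would require conversion to fall to roughly 75 to 85% or worse, consistently in the treated samples. Such a failure would also raise apparent methylation across much of the library, whereas the supposed result involves a few hundred regions, a third of them losing methylation. Conversion is therefore an unlikely explanation, and non-CpG cytosines in the existing reads will show its efficiency.

TNFα could also change the mixture of cells through selective growth or death. A 20 point shift would require the share of a subpopulation to change by at least 20 points, even if its methylation were completely opposite to that of the rest. That is a large change within one or two days in a single neuroblast culture, so selection is unlikely to dominate without evident cell loss or altered growth.

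The reasonable conclusion is that TNFα exposure produces moderate, region-specific methylation changes in these cultures, predominantly gains, with more regions detectable at 48 h than at 24 h. This applies to the CpG-rich fraction that RRBS samples, with methylcytosine and hydroxymethylcytosine read together. The nearby neuronal development genes are worthwhile candidates, although enrichment would need testing against the regions actually covered, and effects on expression or differentiation would need their own measurements. The plan can proceed as written.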